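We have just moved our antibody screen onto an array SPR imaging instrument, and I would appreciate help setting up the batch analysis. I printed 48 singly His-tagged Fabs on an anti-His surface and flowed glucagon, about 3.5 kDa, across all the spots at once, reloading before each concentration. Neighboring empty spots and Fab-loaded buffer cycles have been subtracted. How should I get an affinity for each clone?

Flag spots whose sagging or negative tails grow with concentration, and rule out reference binding. Glucagon binding may release Fab, which buffer cycles cannot correct, biasing global 1:1 fits. For flagged spots, stop association before the sag, fit R = Req × (1 − exp(−kobs × t)), and take ka from the slope of kobs versus molar concentration. Separately fit dissociation, timed from when injection stops, to R = A × exp(−kd × t) + offset, leaving the offset unconstrained. Report KD = kd/ka. Support for this fix is thin, so shift the windows and remeasure clones with unstable estimates using biotin capture.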